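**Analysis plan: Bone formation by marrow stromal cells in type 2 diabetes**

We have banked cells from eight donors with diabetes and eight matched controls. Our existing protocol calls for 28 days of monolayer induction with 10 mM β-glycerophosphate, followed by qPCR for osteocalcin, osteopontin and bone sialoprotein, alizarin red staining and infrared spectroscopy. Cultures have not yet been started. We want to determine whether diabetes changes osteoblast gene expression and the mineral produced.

Running that protocol unchanged could attribute to diabetes an effect of unequal phosphate exposure. Donors differ greatly in alkaline phosphatase, which frees phosphate from β-glycerophosphate. Levels also rise with differentiation and fall on feeding, and all three markers are phosphate-sensitive.

**Exposure.** We will omit β-glycerophosphate and add 3 mM sodium phosphate from a sterile 0.3 M stock (dibasic to monobasic about 4:1, pH 7.4). Published experience is mixed, so we will measure spent-medium phosphate weekly for each donor before interpreting group differences.

**Expression.** Each donor will also contribute induced cultures with no phosphate supplement, allowing us to separate baseline differences from phosphate responses.

**Mineral.** Layers washed and fixed using Tris-buffered saline will be extracted in 1 M HCl at 37 °C for 48 hours and centrifuged. We will report calcium by o-cresolphthalein complexone, phosphate by malachite green, and their molar ratio. Ratios markedly under 1.63 will be flagged as probable precipitation, regardless of staining or spectra. Because protein-bound ions contribute, any claim about mineral phase will require X-ray diffraction.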